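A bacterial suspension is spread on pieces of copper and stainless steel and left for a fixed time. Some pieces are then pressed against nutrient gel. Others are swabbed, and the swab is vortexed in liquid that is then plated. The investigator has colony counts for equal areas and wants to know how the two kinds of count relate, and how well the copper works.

Suppose an area holds H healthy cells and I injured ones. Contact plating collects a fraction c, and swabbing collects a fraction s. If injured cells recover on gel but die during rubbing and vortexing, then:

Contact count ≈ c(H + I)

Swab count ≈ sH

Their ratio is (c/s)(1 + I/H). On steel, I is small, leaving c/s, which is near one. On copper, injured cells can dominate, and the ratio often reaches 100–1,000. A recovery efficiency borrowed from steel misses that whole second factor.

To isolate it, calculate for each metal:

G = mean log10(contact count) − mean log10(swab count)

Subtracting cancels c/s, provided collection is similar on both metals, so G(copper) − G(steel) estimates the copper-specific effect. Blank swab plates are below detection and make the gap a lower bound.

Because the methods count different populations, never pool them. Report efficacy for each as mean log10(steel count) − mean log10(copper count).

Revival is inferred from limited laboratory evidence, so measure G on your own product before converting counts.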